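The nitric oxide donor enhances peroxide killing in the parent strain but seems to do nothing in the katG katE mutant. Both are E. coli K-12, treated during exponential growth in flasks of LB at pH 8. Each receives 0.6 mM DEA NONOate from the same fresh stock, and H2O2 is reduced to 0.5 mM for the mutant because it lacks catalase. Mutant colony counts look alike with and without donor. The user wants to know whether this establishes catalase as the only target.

The likely cause is too much donor. Nitric oxide also sensitizes by blocking respiration, but that effect is complete near 0.03 mM donor. Higher doses add catalase inhibition, which is useless in this mutant, and protection against peroxide, which can offset the respiratory effect.

To correct this, repeat the 45-minute treatment with 0.06 mM donor and 0.5 mM H2O2, even if that donor dose performed poorly in the parent. Then test all pairings of 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. From the surviving fractions, S, plot log10[S(both) / (S(donor) × S(H2O2))] against donor dose. At 0.5 mM H2O2, expect negative values, meaning sensitization, at 0.06–0.15 mM and a return toward zero at 0.6 mM.

If nothing changes, check your exposure, because these doses come from one background and medium. Find the least donor that halts oxygen uptake and test up to fivefold above it. Report that no other target is detectable only if no pairing sensitizes.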